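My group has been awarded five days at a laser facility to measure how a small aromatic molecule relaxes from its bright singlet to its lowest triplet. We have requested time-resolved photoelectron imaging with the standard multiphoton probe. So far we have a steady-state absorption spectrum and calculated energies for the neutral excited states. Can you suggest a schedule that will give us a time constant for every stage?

Settle the probe choice before you travel. Neutral energies alone cannot tell you what it will see, because ionization usually ejects the promoted electron while the vacancy stays put. A deep vacancy may lead to an unreachable cation state, hiding a slow stage entirely.

This month, obtain each state's orbital configuration and match its vacancy to a cation state. Give particular attention to triplets that resemble none of the low singlets. Compute each excited-to-cation gap at the excited state's geometry. If any gap approaches or exceeds your total probe energy, request extreme ultraviolet and include high binding energies. This screen is approximate, so that measurement is also its test.

Next, run broadband transient absorption in an alkane at your intended pump wavelength, with magic-angle polarization, solvent subtraction and chirp correction. Repeat in another solvent to help distinguish transfer from vibrational cooling. Use these times only as guides to the gas phase.

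At the facility, sample the few-picosecond range thoroughly. Fit individual bands to sequential kinetics convolved with the instrument response, then compare techniques for omitted stages.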